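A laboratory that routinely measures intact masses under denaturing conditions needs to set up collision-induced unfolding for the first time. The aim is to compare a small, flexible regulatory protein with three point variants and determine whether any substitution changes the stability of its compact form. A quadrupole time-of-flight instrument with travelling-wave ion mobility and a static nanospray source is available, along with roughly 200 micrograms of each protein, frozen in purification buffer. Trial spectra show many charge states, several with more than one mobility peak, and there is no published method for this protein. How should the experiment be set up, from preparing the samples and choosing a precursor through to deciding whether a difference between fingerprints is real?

Use a low charge state that starts as one compact peak, and establish wild-type repeatability before running the variants.

1. Thaw once, aliquot, and exchange about 20 µg at a time into 100 mM ammonium acetate near pH 7, using two spin columns with a suitable cutoff. If the protein is disordered and has oppositely charged regions, start near 20 mM with no NaCl instead, because salt can screen their attraction and deplete the compact, low-charge ions you need. Other proteins may respond the opposite way, so compare 20, 100 and 200 mM on wild type first, judging the compact fraction over all charge states weighted by intensity, then fix the buffer for all four. Spray at about 5 µM and confirm each mass.
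2. Start near 1.0 to 1.3 kV capillary, 20 V cone and 30 °C, with minimal trap energy and the lowest trap bias that transmits. Check that ubiquitin or cytochrome c stays compact at low charge.
3. Isolate the lowest well-populated charge state that is compact in all four proteins and unfolds before fragmenting. Keep a second as confirmation. The quadrupole cannot separate conformers, so if peaks coexist, record their starting proportions and follow the compact one. Watch for dimers at the same m/z.
4. Step the trap voltage from about 4 to 60 V in 2 V increments for 30 seconds each, using 1 V steps for early transitions. Fix wave height, velocity and gas pressures, checking that extended ions do not roll over into the next cycle.
5. Collect at least three independent exchanges per protein with fresh tips of the same size, in random order across days, including wild type each session.
6. Use CIUSuite with identical processing to fit transition midpoints (CIU50) and calculate fingerprint RMSDs. Cross-section calibration is unnecessary.

Accept a difference when it clearly exceeds wild-type replicate scatter, survives ANOVA with Dunnett's test on CIU50, and has the same direction at the second charge state. Compare only like charge states, and interpret charge-changing substitutions cautiously.

If there is no clean transition, try charge reduction with about 10 to 20 mM triethylammonium acetate, or compare compact fractions at minimal activation. CIU measures gas-phase stability, so support any solution claim with circular dichroism melts or hydrogen exchange.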